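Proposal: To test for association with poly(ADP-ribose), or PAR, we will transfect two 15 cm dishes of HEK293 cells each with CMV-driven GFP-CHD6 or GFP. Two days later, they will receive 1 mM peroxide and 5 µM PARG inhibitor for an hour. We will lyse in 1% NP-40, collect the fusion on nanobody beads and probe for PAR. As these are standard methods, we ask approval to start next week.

Review: The plan uses one cell population both to overproduce the bait and to generate its ligand, and treats those jobs as independent. They need not be when the bait influences how cells handle the inducing stress. More bait can then mean less ligand.

The GFP dishes will make plenty of PAR, but the CHD6 dishes, where it is needed, will make little. A faint lane would be mistaken for a failure to bind, so I cannot approve this yet.

Overexpressed CHD6 strongly lowers PAR induction by peroxide, and blocking PARG does not restore it. Add a pilot blot of total PAR for both constructs, with and without peroxide. If that confirms the loss, reverse the pull-down. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR for 30 minutes at 4°C, quench with 80 µM biotin and wash twice. Incubate with extract from untreated transfectants, wash, and probe for GFP. Include biotin-only beads, GFP alone and GFP-CHD4, a known binder.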